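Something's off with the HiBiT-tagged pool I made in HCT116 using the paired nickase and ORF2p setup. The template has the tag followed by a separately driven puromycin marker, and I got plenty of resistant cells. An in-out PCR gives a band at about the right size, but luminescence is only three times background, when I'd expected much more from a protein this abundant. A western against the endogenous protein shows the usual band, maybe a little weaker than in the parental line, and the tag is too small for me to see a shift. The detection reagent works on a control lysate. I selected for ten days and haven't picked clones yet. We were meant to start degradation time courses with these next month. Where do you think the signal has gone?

Most of your resistant cells probably lack an intact, in-frame tag. ORF2p copies from the template's 3' end, so truncated inserts can keep the marker but lose HiBiT. Junction indels or off-target insertions would also survive selection, and a few correct cells can give your PCR band.

Amplicon-sequence the gene-to-tag junction, checking the frame and, in your design too, that no stop codon precedes the tag. If it's mostly correct, run a HiBiT blot. A proper band suggests the tag is buried and needs a linker, while a faint one suggests the cassette lowers expression.

Start cloning now, screen about a hundred by luminescence, and sequence the brightest. As a backup for next month, order Cas9 RNP and a marker-free oligo donor, which usually work well for HiBiT.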